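A cell biologist would naturally assume that a cutting site which TEV protease accepts in a tube will work inside cells. Yet beside a folded domain, a normally tolerated substitution can nearly abolish cutting, probably because access is already poor. Any rule carries hidden assumptions about the cases that produced it.

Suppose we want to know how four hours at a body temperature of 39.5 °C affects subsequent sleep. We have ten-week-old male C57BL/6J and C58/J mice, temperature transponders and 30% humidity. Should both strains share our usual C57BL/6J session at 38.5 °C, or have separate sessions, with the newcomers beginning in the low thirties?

Notice that one group's number is being lent to another, so we risk expecting the borrower to behave like the lender. C57BL/6J is our test tube, and its hidden assumption is that bodies settle one degree above the air. C58/J runs much hotter, and we could mistake the effects of overheating for a strain difference in sleep.

Take separate sessions. Although cooler at rest, C58/J mice exceed 40 °C at the usual setting and hold 39.5 °C at about 33.5 °C. Pilot two or three there, reading every five minutes. Add 0.5–1 °C only after a plateau below target, and remove and cool any mouse that reaches 40.5 °C or shows distress.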